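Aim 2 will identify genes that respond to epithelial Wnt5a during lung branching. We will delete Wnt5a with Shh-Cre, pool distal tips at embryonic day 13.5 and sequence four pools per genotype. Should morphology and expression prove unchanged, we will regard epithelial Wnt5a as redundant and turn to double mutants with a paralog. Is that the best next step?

Review: The fallback presumes that cells carrying a tool have all responded to it. Wherever some haven't, a pooled readout understates the effect. Cultured cells given several plasmids show the pattern: for unknown reasons, many expressing one lack expression of another, so a single marker flatters the success rate.

Here, Cre-positive tips may contain cells still releasing Wnt5a, which would keep its targets on. You could spend a year pursuing redundancy that isn't there.

Despite acting earlier, Shh-Cre can leave branching intact when Sox9-Cre deletion of Wnt5a disrupts it. Residual gene is probably responsible, but other groups' results are mixed, so please check. First measure floxed-exon loss in epithelial cells at harvest. Next repeat with Sox9-Cre and Cre-only controls, excluding a contribution from cartilage precursors. Move to double mutants once loss is demonstrably near complete. Before then, describe a negative as belonging to the Shh-Cre genotype, and remove "redundant".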